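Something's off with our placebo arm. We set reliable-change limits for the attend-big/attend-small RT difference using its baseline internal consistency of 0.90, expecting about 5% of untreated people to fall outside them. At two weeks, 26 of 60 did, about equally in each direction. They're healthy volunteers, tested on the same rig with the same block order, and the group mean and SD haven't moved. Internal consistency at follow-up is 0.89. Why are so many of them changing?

Your placebo arm is probably fine, and the limits are too narrow. Internal consistency captures trial noise within a sitting, whereas change over two weeks also includes day-to-day variation. Assuming roughly normal changes, 26 of 60 outside implies a test-retest correlation near 0.4 and limits about 2.5 times wider. That is normal for an attend-big/attend-small difference, even with excellent internal consistency. Correlate baseline with follow-up to confirm this.

Two things could explain the gap:

1. Most likely, people adopt a strategy or attentional setting that holds within a block or visit but differs next time. With few, long blocks, any slow spell also enters both halves of an odd-even split and counts as reliable signal. If you have several blocks per level, split by whole blocks. A large drop calls for shorter, alternating blocks, while a value still near 0.90 points to daily variation and calls for averaging sessions, since extra trials won't remove it.

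2. Less likely, the 0.90 may describe the component RTs rather than their difference. Check that the script calculates the difference separately in each half.

For this study, set the limits at the mean placebo change plus or minus 1.96 times the SD of those changes, after plotting them to check for outliers. Test treatment by comparing arms at follow-up, adjusting for baseline. Next time, two sessions per time point would raise reliability to roughly 0.55, which helps group comparisons but is still weak for classifying individuals. Matching figures with no instructed level tends to be more stable, but it measures a different bias and may respond less to treatment, so pilot it before switching.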